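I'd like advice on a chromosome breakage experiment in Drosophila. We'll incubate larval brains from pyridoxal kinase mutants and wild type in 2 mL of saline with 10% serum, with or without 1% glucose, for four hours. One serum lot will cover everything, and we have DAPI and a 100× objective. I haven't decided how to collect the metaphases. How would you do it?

Serum variation often gets blamed in these comparisons, but your single lot removes it. Think instead about the fact that collecting the cells requires their cooperation. A metabolic defect can blunt the action of a routine reagent, and anything you add to restore that action may also correct the defect you wanted to measure.

Both difficulties arise here. With standard colchicine, your mutants in glucose will keep spindles in about 40% of mitotic cells, while the other groups lose theirs, so you may run short of spreads. Supplying pyridoxal phosphate, which the mutants lack, improves arrest but suppresses breakage too, and you would underestimate the damage.

Use tyrosine instead. It brings resistance down by about half without measurably altering breakage, although why it works is unsettled. Dissolve it at 0.31 mg/mL (1.7 mM) in warm 0.7% NaCl, cool, and add the serum. Keep all four groups in this from the beginning, at 25°C. At 2.5 hours add colchicine to 10 µM in the same dish, and 90 minutes later swell and fix. Some spindles will persist, so measure how many by tubulin staining of a few parallel brains.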